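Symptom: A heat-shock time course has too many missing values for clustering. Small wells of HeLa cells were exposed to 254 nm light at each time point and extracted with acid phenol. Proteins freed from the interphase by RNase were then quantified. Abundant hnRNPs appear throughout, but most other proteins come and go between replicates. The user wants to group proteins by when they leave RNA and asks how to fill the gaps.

These tables arise when crosslinked RNA drags attached proteins into the interphase. UV probably attaches only a small share, leaving many near the detection limit, and imputation cannot restore their kinetics. Repeat the series using 0.1% formaldehyde for 10 minutes, followed by 125 mM glycine for 5 minutes, which captures far more protein. Purity has been checked only narrowly, so verify that SRSF1 recovery requires RNase and that histone H3 and actin stay out. Cluster the new measurements as RNA association, and reserve UV for establishing which proteins touch RNA directly.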